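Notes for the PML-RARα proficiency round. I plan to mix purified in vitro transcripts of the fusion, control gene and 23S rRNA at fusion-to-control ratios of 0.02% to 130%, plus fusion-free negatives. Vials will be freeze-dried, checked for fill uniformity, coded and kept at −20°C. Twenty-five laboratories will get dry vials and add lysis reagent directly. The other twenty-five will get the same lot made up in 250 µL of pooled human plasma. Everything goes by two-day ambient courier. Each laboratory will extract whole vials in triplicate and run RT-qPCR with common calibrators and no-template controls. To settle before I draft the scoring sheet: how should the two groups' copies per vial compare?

Let's draw the two routes side by side. Both start with the same lot and finish against the same calibrators, so we would get equal copies if the RNA survived equally. In one route it stays dry until lysis reagent arrives and denatures any nucleases. In the other it spends two days dissolved in human plasma.

We might first worry about warmth in transit. Properly dried, sealed RNA has little water available for hydrolysis, and short PCR targets tolerate occasional breaks, so two ambient days should cost the dry vials little.

Plasma is a much bigger matter. These are purified transcripts, with no capsid, vesicle or cell around them, and plasma is rich in active RNases. Naked RNA added to it is mostly unamplifiable within seconds to minutes. To retain even half, we would need a half-life of two days, whereas a generous ten-minute half-life gives us nearly 300 halvings. The 23S rRNA is simply more substrate, and lysis reagent added on arrival comes too late.

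Would anything cancel the loss? The common calibrators never sit in plasma, so they will look normal, as will the no-template controls. The fusion-to-control ratio cannot rescue us either, because both transcripts disappear. Even the fusion-free samples will be invalid for lack of control gene.

So we should expect the dry group to recover the nominal copies less ordinary extraction and reverse transcription losses, and the plasma group to find essentially nothing, or sporadic late signals many orders of magnitude lower, even at 130%. That would be a failure of the material and should not be scored against the laboratories. We should ship everything dry and, if a plasma matrix is wanted, have plasma mixed with lysis reagent before it touches the RNA. If liquid plasma shipment is essential, we need protected RNA, such as MS2-packaged transcripts, checked over a simulated journey.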